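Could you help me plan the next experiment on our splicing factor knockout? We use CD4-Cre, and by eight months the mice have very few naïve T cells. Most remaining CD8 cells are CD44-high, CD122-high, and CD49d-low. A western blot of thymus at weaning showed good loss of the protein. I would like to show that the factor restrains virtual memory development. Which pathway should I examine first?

Rare cells that escape CD4-Cre can refill a depleted T cell compartment and acquire exactly those markers, so genotype the population before choosing a pathway. Your thymus blot cannot reveal later outgrowth.

Sort naïve, CD62L−CD44+, and CD62L+CD44+ cells from both CD4 and CD8 lineages, using young and eight-month-old mice. Run genomic PCR distinguishing floxed from deleted alleles, and quantify mixtures by qPCR. If the CD44-high cells retain the gene, report mutant loss with replacement by undeleted cells, which says nothing about mutants becoming memory cells. If they are fully deleted, your hypothesis remains plausible.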